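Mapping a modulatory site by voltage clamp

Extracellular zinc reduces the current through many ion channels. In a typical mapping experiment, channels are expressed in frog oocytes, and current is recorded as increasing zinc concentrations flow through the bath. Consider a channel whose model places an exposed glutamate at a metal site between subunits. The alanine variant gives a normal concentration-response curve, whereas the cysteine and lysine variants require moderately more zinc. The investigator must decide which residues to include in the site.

The glutamate should remain unassigned. Normal inhibition after its side chain is shortened counts against the model, although a true ligand is occasionally dispensable. Moderate effects of other replacements do not cancel this evidence. Lysine can alter local electrostatics, cysteine can create a metal contact, and either may change gating and hence apparent potency.

The productive course is to re-examine the interface in different channel states, test alternative residues by alanine substitution, and seek an experimental structure with zinc present.

For each variant with adequate surface expression and current, record from submicromolar to millimolar zinc. Include wild type and a channel lacking an essential ligand, which reveals background block. Compare a single-component fit with

I/I0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2),

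where I/I0 is current relative to the zinc-free value, f is the fraction inhibited with high affinity, and K1 and K2 are the high- and low-affinity IC50 values. Report f alongside K1, recognizing that neither demonstrates coordination.

Support for this guidance is limited and varies between laboratories. Check it for each channel by comparing mutant behaviour with measured residue-to-zinc distances.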